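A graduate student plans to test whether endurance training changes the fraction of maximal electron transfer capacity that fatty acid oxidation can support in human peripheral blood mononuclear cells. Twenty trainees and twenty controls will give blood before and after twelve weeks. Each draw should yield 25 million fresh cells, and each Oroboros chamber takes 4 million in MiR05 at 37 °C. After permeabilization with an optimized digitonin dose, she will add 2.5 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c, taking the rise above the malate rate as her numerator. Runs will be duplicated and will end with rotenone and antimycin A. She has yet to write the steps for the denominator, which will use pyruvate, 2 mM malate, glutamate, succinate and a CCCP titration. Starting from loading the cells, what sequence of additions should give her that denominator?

A fraction of maximal capacity is meaningful only if the denominator really is maximal. The economical approach would be to continue in the numerator chamber, adding the remaining substrates and then CCCP. Both rates would come from the same cells, but everything added earlier would still be present, so we need to consider whether any of it could lower the maximum.

Digitonin can damage mitochondrial membranes, but its dose is optimized, and added cytochrome c replaces any lost through the outer membrane. ADP is needed anyway, and the low malate is simply topped up.

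Octanoylcarnitine is harder to dismiss. Its oxidation ties up matrix coenzyme A as acyl intermediates, while pyruvate dehydrogenase and oxoglutarate dehydrogenase both need free coenzyme A. The acetyl-CoA it produces also inhibits pyruvate oxidation. It is an amphiphile too, although outright detergent damage is unlikely at 0.5 mM with the albumin in MiR05. Prolonged exposure could therefore depress the later maximum, and CCCP would not relieve a shortage of coenzyme A. Succinate might mask some of this, so inhibition is a plausible risk of uncertain size. However, training could change how well cells clear these intermediates, and the untrained controls would not cancel that effect.

Must she accept that risk to save cells? Duplicate numerator and duplicate denominator chambers need 16 million of her 25 million, so she need not. Yet omitting fat entirely could also understate the maximum, because fatty acids supply additional electrons through the electron transferring flavoprotein. Adding it last lets her see either effect.

She should therefore load separate duplicate chambers from the same suspension, with 4 million cells each, and let routine respiration settle. She then adds digitonin, pyruvate at 5 mM with 2 mM malate, 2.5 mM ADP, 10 µM cytochrome c, 10 mM glutamate and 10 mM succinate, waiting for stable flux each time. Next she titrates CCCP in small steps until flux stops rising, records that plateau, and only then adds 0.5 mM octanoylcarnitine. Rotenone and antimycin A finish the run. Her denominator is the higher stable uncoupled rate, before or after octanoylcarnitine, minus the residual rate after both inhibitors.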